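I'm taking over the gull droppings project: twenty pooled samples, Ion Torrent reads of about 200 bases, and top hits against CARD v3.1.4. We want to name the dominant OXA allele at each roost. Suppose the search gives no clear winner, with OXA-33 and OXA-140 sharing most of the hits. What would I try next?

I'm demanding one name for each fragment, although a fragment may fit several references. Where references repeat one another, a single source gets dealt out among them, and more data simply reproduces the split.

These two entries are known to be truncated copies of OXA-4 in this release, whatever the sequencer. My apparent mixture could therefore be one dominant gene, whose proper name barely appears. Falling back on OXA-1 because it's the best-known relative would throw that clue away.

I'll align both entries against the whole family, merge them with OXA-4, and keep any other allele that wholly contains them as a candidate. Next I'll assemble each pool, compare the predicted gene with all 831 bp of OXA-4 and with the runners-up, and map reads back to check the distinguishing bases. If assembly fails, I'll write "an OXA-1 family gene, most likely OXA-4" and list the original labels.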